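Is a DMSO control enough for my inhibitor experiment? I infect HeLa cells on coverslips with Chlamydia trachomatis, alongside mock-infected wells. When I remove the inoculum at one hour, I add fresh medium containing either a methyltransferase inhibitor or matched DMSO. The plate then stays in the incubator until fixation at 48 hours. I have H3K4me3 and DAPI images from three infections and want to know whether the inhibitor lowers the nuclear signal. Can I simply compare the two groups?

Yes, compare inhibitor with DMSO.

Delivering a drug in fresh medium becomes a concern when you do it partway through this infection. Refeeding at around 24 hours can itself blunt the host histone hypermethylation seen at 48 hours, possibly by replenishing demethylase cofactors. In that design, you would need untouched wells to see how much signal had been lost.

Your drug goes in when the inoculum comes off, at which point any culture would receive fresh medium, and nothing is changed afterward. Your DMSO wells therefore have the feeding history of an ordinary infection, and there is no extra feed to control for.

Segment the nuclei and mask out inclusions, which also take up DAPI. For each condition, report nuclear intensities and the percentage of nuclei above twice the matching mock mean. Treat the three infections as your replicates. Check bacterial load too, because an inhibitor that slows Chlamydia could lower the mark indirectly.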